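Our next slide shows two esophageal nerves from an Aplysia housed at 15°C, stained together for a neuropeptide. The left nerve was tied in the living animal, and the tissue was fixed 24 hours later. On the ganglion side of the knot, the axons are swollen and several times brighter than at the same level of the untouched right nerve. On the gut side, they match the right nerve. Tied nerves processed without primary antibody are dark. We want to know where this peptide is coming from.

Most of you would start by finding the bright side and saying that the peptide arrives from that direction, like traffic at a roadblock. Let us check whether that is safe.

It becomes unsafe when the expected pileup fails to show. A nerve can look unchanged after a day because its axons still hold their old peptide. You then have to allow three days and look for fading in the disconnected segment, which is probably degenerating. In that case, one side can look bright merely because the other has dimmed.

But look at the right nerve. It gives us the normal level, and our ganglion side is far above it, while our gut side has lost nothing. This is real accumulation, and it is already visible. We have no reason to repeat the operation with a longer wait.

So read the slide in the ordinary way. Peptide is traveling outward from the ganglion, which points to central cell bodies. To find them, backfill toward the ganglion with biocytin and stain for the peptide.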